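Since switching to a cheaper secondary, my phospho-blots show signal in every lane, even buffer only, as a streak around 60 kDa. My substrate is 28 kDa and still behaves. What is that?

That is most likely keratin from skin or dust, which runs at roughly 55 to 68 kDa. Its presence in buffer-only lanes points to contaminated sample buffer, reducing agent or gel equipment. It was probably there all along, and the new secondary contains antibodies that recognise it, as some polyclonals do.

To check, run old and freshly made sample buffer on their own, cut the membrane, and probe with each secondary without primary. A streak with only the new secondary confirms that the antibody is responsible. If it disappears with fresh buffer, you have also found the source. If it continues across unloaded lanes, suspect the running buffer, plates or tank.

Make new sample buffer with fresh DTT or mercaptoethanol, freeze it in small aliquots, and wash the plates and combs wearing gloves. Diluting the secondary another two- to fourfold often helps, as does lowering the reducing agent to about 10 to 20 mM DTT. If the streak persists and you need that region, return to the old secondary or try a cross-adsorbed one.

Since your 28 kDa substrate is well clear and behaves normally, you can keep using the cheaper antibody and quantify against local background. Just keep the uncropped images, and fix the streak before looking for a substrate dimer or kinase autophosphorylation near 60 kDa.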